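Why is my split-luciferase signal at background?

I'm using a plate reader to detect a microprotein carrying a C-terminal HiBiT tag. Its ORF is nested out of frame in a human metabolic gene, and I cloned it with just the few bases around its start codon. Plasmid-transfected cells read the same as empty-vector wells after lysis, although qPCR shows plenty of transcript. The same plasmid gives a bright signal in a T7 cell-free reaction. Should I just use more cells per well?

Try changing the 5′ end first. A luminometer, like a blot, can only detect protein that gets made. Ribosomes in cells may bypass a nested ORF's start when it has lost its native upstream sequence, even with the Kozak bases preserved. Your bright cell-free reaction doesn't exclude this, because extracts can prefer a short leader that performs badly from a plasmid in cells.

Make two more reporters. In one, include everything from the natural transcript's 5′ end to your ORF. In the other, use that same stretch with its upstream AUGs mutated. Leave the tag and 3′ sequence alone. Adding AUGs sounds counterproductive, but the surrounding sequence can more than repay their cost, and the mutated version may be brightest.

Transfect all three as DNA and compare background-subtracted luminescence relative to reporter mRNA. Include a mutant of the microprotein's start, since light alone cannot identify the product. If you later deliver mRNA, repeat the comparison, as the advantage may be smaller.

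This behaviour isn't established across many genes, so treat it as a possibility to test.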